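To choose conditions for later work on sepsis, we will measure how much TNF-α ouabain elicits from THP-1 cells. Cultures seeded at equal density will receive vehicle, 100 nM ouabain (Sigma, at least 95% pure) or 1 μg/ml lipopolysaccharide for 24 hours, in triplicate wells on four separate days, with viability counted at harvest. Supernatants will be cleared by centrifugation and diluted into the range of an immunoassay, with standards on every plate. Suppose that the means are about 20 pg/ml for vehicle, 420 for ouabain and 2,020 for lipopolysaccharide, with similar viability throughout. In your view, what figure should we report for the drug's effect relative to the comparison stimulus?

The design supports this comparison, with matched seeding, similar viability, standards on every plate and four independent days. Because THP-1 cells respond to endotoxin, it is worth considering whether an impurity in the ouabain could supply the signal. However, 100 nM ouabain is only about 60 ng/ml of material. Even if endotoxin made up 0.01% of the powder, a generous allowance for a purified plant compound, the cells would receive roughly 6 pg/ml. That is very unlikely to elicit a fifth of the response to 1 μg/ml lipopolysaccharide, so the effect can reasonably be assigned to the drug.

Both treatments include the background release seen with vehicle, which should be subtracted. Ouabain adds 420 − 20 = 400 pg/ml, and lipopolysaccharide adds 2,020 − 20 = 2,000 pg/ml. Average the triplicates and calculate the ratio within each day, so that the uncertainty reflects four experiments.

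Report that 100 nM ouabain elicited about 20% of the vehicle-corrected TNF-α response to 1 μg/ml lipopolysaccharide at 24 hours.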